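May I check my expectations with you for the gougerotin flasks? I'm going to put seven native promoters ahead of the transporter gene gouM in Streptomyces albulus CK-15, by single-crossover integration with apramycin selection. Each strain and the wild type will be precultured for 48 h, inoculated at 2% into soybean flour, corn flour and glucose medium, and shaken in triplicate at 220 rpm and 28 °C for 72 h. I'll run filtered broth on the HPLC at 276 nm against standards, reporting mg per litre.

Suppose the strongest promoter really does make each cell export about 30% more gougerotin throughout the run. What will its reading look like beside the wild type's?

What accumulates in the broth is export per cell multiplied by the amount of cells, summed over the run, less anything lost. I'm taking the 30% increase as given, so I needn't ask whether biosynthesis can keep the transporter supplied. Filtered broth is also the right fraction for measuring this water-soluble, exported compound.

My main question is whether the engineered strain grows differently, since mg per litre would blend that with export. To erase the gain, it would need about 23% less productive biomass over the run, because 1 divided by 1.3 is about 0.77. A 5% deficit would still leave it about 24% ahead. A single integration and moderately increased expression of a native transporter seem unlikely to cost nearly a quarter of the biomass, particularly with the same preculture schedule and a rich medium. I'd keep apramycin out of the production flasks so that both strains experience the same conditions. Dry weight would be a poor correction here anyway, because flour solids would be weighed along with the mycelium.

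I also wonder about the single crossover looping out without selection. Revertants would have to become a substantial share of the culture to shrink the difference noticeably. Starting from a verified clone, that is unlikely over one preculture and a 72-hour run.

I'd therefore expect the strongest promoter strain to read about 1.3 times the wild type, with a correspondingly larger gougerotin peak at 276 nm, provided both fall within the standard curve. For illustration, a wild type at 1,000 mg per litre would put it near 1,300. Ordinary flask variation will move the measured ratio somewhat, but mg per litre is a suitable readout and should show the gain.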